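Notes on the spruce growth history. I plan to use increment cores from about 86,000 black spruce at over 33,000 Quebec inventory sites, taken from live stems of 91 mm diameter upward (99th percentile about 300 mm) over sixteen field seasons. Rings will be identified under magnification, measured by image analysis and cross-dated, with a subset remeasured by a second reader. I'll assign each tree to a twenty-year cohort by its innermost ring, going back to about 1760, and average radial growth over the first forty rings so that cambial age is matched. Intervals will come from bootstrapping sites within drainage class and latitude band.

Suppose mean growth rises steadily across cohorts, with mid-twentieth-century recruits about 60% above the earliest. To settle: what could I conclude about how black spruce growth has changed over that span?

Let's start with what a tree must do to reach our corer: it must be alive, and it must have a radius of about 45 mm. Matching cambial age removes the ordinary age trend in ring width, but leaves both filters in place.

Take the young end first. A tree recruited around 1950 has roughly fifty years to qualify, so it must average about 0.9 mm a year, less a little for bark. A tree from 1760 has roughly 240 years and needs only 0.2 mm. Slow growers are therefore missing from our recent cohorts, because they are still too small.

Now take the old end. At 1 mm a year, a 240-year-old tree would be 480 mm across, yet 99% of our stems are below about 300 mm, which allows a lifetime average of only about 0.6 mm. Growth slows with age, so this is no strict limit on the first forty rings. But fast starters tend to reach the sizes at which windthrow, rot and harvest remove them sooner, and very old black spruce persist disproportionately on poor, wet ground. Our earliest cohorts are largely the slow survivors.

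Are these filters big enough? A 60% rise is, for example, 0.6 to roughly 1 mm a year. Suppressed and open-grown spruce differ severalfold, so selecting opposite ends of an unchanged distribution could easily produce all of it, and steadily too. Bootstrapping within drainage and latitude only puts narrow intervals around that biased comparison.

We can conclude that surviving old trees grew more slowly when young than the recent recruits large enough to core. We cannot conclude that black spruce growth increased, and much or all of the trend is likely to be selection. To estimate real change, we should simulate constant growth with our size cutoff and realistic mortality, then compare against permanent plots that include small stems and trees that later died.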